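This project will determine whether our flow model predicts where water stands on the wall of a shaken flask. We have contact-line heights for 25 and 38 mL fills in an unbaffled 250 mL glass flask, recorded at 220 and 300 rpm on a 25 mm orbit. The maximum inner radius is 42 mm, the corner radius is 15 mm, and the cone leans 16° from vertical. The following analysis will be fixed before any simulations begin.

**Geometry.** We will verify tangency before meshing. The corner arc will span 90° + α = 106°, ending at height r(1 + sin α) = 19.1 mm and radius R − r(1 − cos α) = 41.4 mm. Stopping at 90° would barely move the wall, but the resulting kink could depress the crest and tail by over a centimetre.

**Computation.** We will use volume of fluid, k-ω SST and 140 µm wall cells, with rotating accelerations of 6.6 and 12.3 m/s². Heights will come from the 0.5 liquid-fraction contour, sampled progressively inward from 0.05 to 1 mm until stable.

**Acceptance.** Leading edge, crest and tail will be assessed individually, because correct overall position can conceal height errors. Crests from 0 to 3 mm low will pass.

**Discrepancies.** A depressed tail with a shoulder near 19 mm will prompt inspection of the meshed junction. We will not fit contact angle or surface tension, or refine the mesh to capture the water film, since these have little influence.

**Uncertainty.** The kink's effect is not established at our settings, so we will repeat one case with a 90° arc to gauge it.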